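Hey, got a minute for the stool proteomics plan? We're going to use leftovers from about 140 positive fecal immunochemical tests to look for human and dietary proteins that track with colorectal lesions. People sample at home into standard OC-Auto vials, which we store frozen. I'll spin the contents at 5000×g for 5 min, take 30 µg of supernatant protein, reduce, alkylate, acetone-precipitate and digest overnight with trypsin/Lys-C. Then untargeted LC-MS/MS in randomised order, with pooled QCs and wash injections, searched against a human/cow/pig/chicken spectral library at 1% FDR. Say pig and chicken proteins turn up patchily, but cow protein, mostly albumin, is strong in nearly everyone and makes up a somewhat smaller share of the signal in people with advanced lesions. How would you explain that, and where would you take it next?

I'll picture a molecule of cow albumin eaten at dinner. It is probably cooked, then meets acid and pepsin, spends hours among pancreatic proteases, and sits for a day or more with colonic bacteria. Fragments might survive, but I'd expect them to appear patchily with diet, as the pig and chicken proteins do. I'd also expect beef or dairy to leave muscle or milk proteins. Strong albumin in nearly everyone fits that journey poorly.

Now I'll picture one that starts in the vial. FIT buffers are formulated to stabilise haemoglobin, and OC-Auto buffer contains bovine serum albumin. This molecule never meets a gut. It waits in preservative, is joined by only about 10 mg of stool in 2 mL, and is frozen. It stays soluble through the spin, precipitates in acetone and digests well. The search then correctly calls it cow. Pooled QCs contain it too, and wash injections cannot reveal its origin.

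Why would its share fall with advanced lesions? Each vial starts with about the same amount, but those lesions tend to add more blood and inflammatory protein. Taking a fixed 30 µg then leaves less room for the additive. If albumin were half the protein, for illustration, a 50% rise in everything else would lower it to 40%. Shared human and bovine albumin peptides could blur the estimate, but would hardly explain strong bovine signal in nearly everyone.

My reading is that this is buffer albumin diluted by patient protein, and I wouldn't pursue it as a dietary association. I'd process unused vials, ideally from matching lots, through the whole workflow and confirm the formulation with the manufacturer. Then I'd exclude buffer-derived proteins, use species-unique peptides, renormalise, and check whether the albumin share falls as FIT haemoglobin rises. The human proteins remain worth pursuing, while dietary questions need food-specific peptides absent from the blanks, or stool collected without this buffer.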